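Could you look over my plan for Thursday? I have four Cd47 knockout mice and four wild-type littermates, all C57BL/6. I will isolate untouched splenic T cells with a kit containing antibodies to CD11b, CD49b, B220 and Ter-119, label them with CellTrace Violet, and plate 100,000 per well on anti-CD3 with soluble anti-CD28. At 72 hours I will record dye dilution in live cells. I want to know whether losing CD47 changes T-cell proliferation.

Add CD3, CD4, CD8 and NK1.1 staining for all eight mice, both after isolation and at harvest. Your kit misses immature NK cells lacking CD49b, CD11b and B220, and knockout spleens hold more of them. They divide in stimulated cultures, especially when they lack CD47, so a live-cell gate would credit their divisions to T cells.

1. Before labeling, Fc-block an aliquot and stain with that panel and a viability dye. Set the NK gate on whole spleen.
2. Record CD3+ and CD3−CD4−CD8−NK1.1+ cells as percentages of live singlets.
3. Plate 100,000 divided by the CD3+ fraction. A purity of 0.80 would call for 125,000 live cells.
4. At 72 hours, read dilution in NK1.1-negative CD4+ and CD8+ cells, because activation lowers surface CD3.
5. If carryover differs, repeat with anti-NK1.1 added to the depletion for both genotypes, and recheck purity. Gating cannot undo effects on neighboring cells.

The size of the error is unknown and these fixes have not been validated, so compare your gated and ungated results.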